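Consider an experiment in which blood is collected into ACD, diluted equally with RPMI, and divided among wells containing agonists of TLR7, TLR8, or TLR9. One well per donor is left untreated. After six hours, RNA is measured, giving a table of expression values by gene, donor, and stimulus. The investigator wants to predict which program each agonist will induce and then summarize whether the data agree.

Each value comes from a chain of events. A ligand passes through the surrounding fluid, enters a cell, and engages a receptor. Signaling can activate NF-κB and can cause interferon release, which then induces interferon-stimulated genes. Predicting from the receptor alone assumes that the chain runs identically for every ligand in every sample. Dropping that assumption gives the procedure.

1. Because ligands meet the matrix first, classify them as oligonucleotides or small molecules, and rely on data with matching chemistry, matrix, anticoagulant, and timing. Plasma effects on oligonucleotides are plausible but unproven.

2. Assign predictions accordingly, as this step matters most. Here, expect the oligonucleotides CpG-C and ORN-8L to induce chiefly IL-1/NF-κB genes, with interferon weak or missing despite their activity in PBMCs.

3. Because the small molecules R837 and R848 retain interferon activity in this blood, choose them when that response is required, allowing for inflammation from R848. TLR9-driven interferon calls for PBMCs or prior confirmation in blood.

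4. Because an interferon signature requires both production and sensing, control for the former with R848 and the latter with recombinant IFN-α. Titrate each oligonucleotide in blood and PBMCs from shared donors to distinguish dose from sample type.

5. Because one program can occur without the other, score them separately. For each donor and gene, let F be stimulated expression divided by untreated expression on a linear scale. Then score = 100 × (genes with F ≥ 2) / (genes in the set). Use IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA for inflammation, and IFIT1, ISG15, MX1, and RSAD2 for interferon.

6. Because an inactive reagent would fail everywhere, interferon confined to PBMCs, with working blood controls, points toward the matrix. B-cell activation by flow cytometry can corroborate CpG-C activity in blood. Rule out endotoxin, and do not treat inflammation as proof of receptor dependence.

These predictions rest on sparse evidence, and not all labs see the same pattern. Test them through step 4, and repeat it whenever conditions change.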